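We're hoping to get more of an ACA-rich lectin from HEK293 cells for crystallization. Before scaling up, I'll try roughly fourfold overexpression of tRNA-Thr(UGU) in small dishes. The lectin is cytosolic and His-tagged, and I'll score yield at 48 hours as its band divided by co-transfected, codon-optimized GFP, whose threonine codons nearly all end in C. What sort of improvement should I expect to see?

You want an amount of protein, but your score compares two products of the system that you're stimulating. Such a score tracks amount only while the lower term stands still. People studying the kinase AKT run into this because prolonged treatment with some inhibitors can reduce total AKT, so the phosphorylated share climbs further than the phosphorylated amount does.

GFP is your lower term, and in this particular system it is known to increase. Expect your score to fall short of the real improvement by GFP's own fold change. For illustration, three times as much lectin with twice as much GFP would read as just 1.5-fold. A smaller lectin gain could even read as a loss, and you might drop a worthwhile production step. The true gain can't be predicted from the sequence.

Nor can the sequence vouch for your control. Boosting this scarce tRNA raises optimized GFP in HEK293 cells despite those C-ending codons, perhaps through unconventional wobble reading. Make your score lectin per total protein, relative to dishes without extra tRNA, and record GFP on that basis as a separate result. Try several doses, including GFP dishes without lectin. Since total protein won't correct for uneven delivery, repeat with independent transfections, and base the scale-up on the lectin's average gain.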